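A short hairpin RNA is meant to keep a chosen gene turned down. Build one into the marine microbe Schizochytrium, with a steady promoter, and you might expect silencing throughout the fermentation. But it weakens as the culture ages, possibly because the cells lack an enzyme that amplifies it. So you can hold an input constant and still lose its effect.

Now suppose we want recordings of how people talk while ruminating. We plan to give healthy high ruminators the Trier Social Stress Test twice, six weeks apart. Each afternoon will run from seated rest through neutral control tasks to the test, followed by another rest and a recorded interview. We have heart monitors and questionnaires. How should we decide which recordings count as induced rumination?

Notice that we are asking one stimulus to work again in someone who has already met it. Living things often adjust, so early success promises too much. Visit one is our young culture and visit two our old one, though nobody is claiming a common mechanism. Label every interview as induced rumination, and you will probably mislabel much of the second batch.

Here is what the microbe can't tell you. Reliable increases over the early resting score can go from about four people in ten to one in fifty. Pulse, stress and negative mood still rise, so they cannot supply your labels. A third may even end reliably below rest, but scores can slide before the test begins, hiding a later rise. So ask about rumination itself three times: after the first rest, immediately before the test, and after a matching final rest. At each visit, calculate each person's reliable change from both earlier ratings before you label the recording.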